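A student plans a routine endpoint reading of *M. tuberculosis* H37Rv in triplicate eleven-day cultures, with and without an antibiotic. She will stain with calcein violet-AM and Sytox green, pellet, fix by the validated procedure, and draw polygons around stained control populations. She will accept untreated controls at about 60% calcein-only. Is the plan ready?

A modest expectation for a processed sample can conceal an assumption that processing erases signal, when retained labels often last very well. In this assay, exponential cells read about 90–95% calcein-only after fixation, so accepting 60% from them would hide a problem with the gates or the culture.

That error requires a sample whose true reading is higher than the one accepted. Hers will be eleven days old. By then untreated cultures do read about 60%, because many cells have become double-positive, while Sytox-only cells stay near 5%. Her figure suits the material, and her controls match the treated cultures in age. She can run the plan as it stands.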